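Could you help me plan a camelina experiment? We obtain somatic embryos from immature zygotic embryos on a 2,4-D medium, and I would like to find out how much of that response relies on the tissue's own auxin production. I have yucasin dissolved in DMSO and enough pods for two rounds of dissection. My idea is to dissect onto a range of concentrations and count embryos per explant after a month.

Dissecting straight onto the inhibitor is the usual design, but it cannot separate blocked embryogenesis from death if you only count embryos. In Arabidopsis, immediate exposure to yucasin can kill every explant, whereas a day without it permits survival. That is one laboratory's observation and may not hold for camelina, so spend your first round on a pilot.

At each concentration, expose one group immediately and another after one day on your ordinary induction medium. Give both schedules a matched DMSO control, and move every group to fresh plates on day 1 to equalize handling. You could start with 50, 100 and 150 µM, although these are Arabidopsis doses. Follow which explants keep growing and which bleach and arrest.

If only the immediate group dies, adopt the delay. If both die, try less inhibitor or a later start. If both live, either schedule is usable. In the second round, use a schedule and dose that preserve survival, and report survival alongside yield. Interpret an absence of embryos only where you have confirmed that the tissue lived.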